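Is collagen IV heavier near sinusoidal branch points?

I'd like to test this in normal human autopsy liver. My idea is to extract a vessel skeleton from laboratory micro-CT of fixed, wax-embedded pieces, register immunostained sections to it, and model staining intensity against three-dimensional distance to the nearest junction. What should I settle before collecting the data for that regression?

Confirm that a paraffin pilot resolves the junctions, and try freeze-drying if it doesn't. Ordinary, untuned wax scans miss sinusoids, and missed branches will corrupt your distances whatever model you fit.

Use a small-diameter core, hours to days of acquisition, drift correction and phase retrieval. Different labs reach different results, so verify the channels on a stained section yourself.

For the dry route, acidify an adjacent fixed 3 mm piece in 9.5 mL of 4% formaldehyde and 0.5 mL of glacial acetic acid for 24 hours. Rinse, then step through 50, 60, 70, 80, 90, 96 and 100% ethanol at half-hour intervals. After snap-freezing in liquid nitrogen and 24 hours of lyophilization, scan dry with 0.7 µm pixels. Rehydrate and embed for sectioning.

Sinusoids show up and collagen IV still stains specifically, but no contrast measurements back the visual gain. A tentative figure for the remaining volume is 30%, so measure each piece wet, dry and embedded, and allow for scaling during registration.

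Run the regression on paraffin data if the junctions check out. Otherwise, use dried pieces once their skeletons agree with the sections.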